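A ceramic bone scaffold that spares red blood cells for an hour might be declared harmless. By the next day it may have burst a substantial share of them, possibly because it keeps changing the chemistry of the surrounding liquid.

Likewise, certain Toxoplasma mutants seem to have been killed by the drug atovaquone when they clear no patches in a layer of host cells within a week. They are alive but growing slowly, and patches appear by about day twelve. Both assays end before the slow cases declare themselves.

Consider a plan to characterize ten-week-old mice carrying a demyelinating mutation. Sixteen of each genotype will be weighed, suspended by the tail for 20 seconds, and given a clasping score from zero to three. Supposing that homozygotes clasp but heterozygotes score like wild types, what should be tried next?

Those zeros would come from a time limit that suits the most dramatic cases, under which late and never look alike. Twenty seconds is the scaffold's hour or the parasite's week, and hindlimb closure is the event still to come. The mutation could be wrongly called recessive, and adding mice would repeat the error.

The next step is a longer look. Mice with mild neuropathy can keep their legs apart for a minute or two and then slowly draw them in, while most wild types stay spread for six minutes. Obtain approval and film one unbroken six-minute suspension. Replace the score with the hindlimb angle, measured blind at 1–2 and 4–5 minutes, and make the later angle the primary outcome.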